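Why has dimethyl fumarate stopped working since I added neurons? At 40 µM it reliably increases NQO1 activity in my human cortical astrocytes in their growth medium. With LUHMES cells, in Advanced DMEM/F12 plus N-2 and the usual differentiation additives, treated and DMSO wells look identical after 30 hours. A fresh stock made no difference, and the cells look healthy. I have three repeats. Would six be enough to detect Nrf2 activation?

Test a different basal medium first, starting with Neurobasal plus B-27. Your present medium can switch on astrocytic Nrf2 so strongly that Keap1-directed drugs give roughly no induction in co-culture, however many repeats you run. The baseline rises even without neurons, cAMP or GDNF, so omitting additives is unlikely to help.

Keep your density and timing, and put astrocytes alone into growth medium, your LUHMES medium and Neurobasal/B-27. Give each DMSO or 40 µM dimethyl fumarate for 30 hours, and read NQO1 within the linear range.

Now compare the DMSO wells across media, which fold changes never show you. If those in LUHMES medium are well above those in growth medium and the drug adds nothing, suspect saturation. Confirm that Nrf2 siRNA, but not control siRNA, removes the excess.

Adopt a medium that keeps both the low baseline and the drug response. Support for Neurobasal/B-27 is thin and covers only astrocytes alone with 20 mM added KCl, so verify differentiation and induction in your co-culture before deciding on repeats.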